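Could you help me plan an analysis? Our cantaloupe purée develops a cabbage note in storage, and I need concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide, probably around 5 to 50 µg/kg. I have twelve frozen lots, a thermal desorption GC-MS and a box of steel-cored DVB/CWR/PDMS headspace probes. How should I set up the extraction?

Use a thin-film SPME device together with one glass-jacketed PDMS stir bar. Despite their carbon, your probes can miss methanethiol entirely, and steel-cored samplers may exaggerate trisulfide. Oxidation on steel is a possible, unproven explanation. The film supplies surface area, while the bar adds capacity.

1. Condition both under nitrogen at 230 °C for an hour, or three hours between uses.
2. Seal 3 g of purée with internal standard in a 20 mL vial, hanging both devices above it at a fixed height.
3. Extract unstirred for 150 minutes at 40 °C.
4. Desorb them in one tube, splitless at 50 mL/min, finishing with five minutes at 240 °C.
5. Trap on Tenax TA at −10 °C, then inject splitless at 240 °C onto a 60 m wax column.

Calibrate in melon, expecting methanethiol to respond roughly 70 to 100 times more weakly than the other two. Results differ between laboratories, so before thawing every lot, spike methanethiol alone near 10 µg/kg. Its peak should appear without either polysulfide growing.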